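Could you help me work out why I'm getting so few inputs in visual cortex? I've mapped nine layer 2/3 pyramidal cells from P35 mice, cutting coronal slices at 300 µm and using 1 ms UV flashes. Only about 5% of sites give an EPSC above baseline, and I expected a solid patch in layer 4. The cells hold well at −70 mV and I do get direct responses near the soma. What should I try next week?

My best bet is that your flashes aren't making enough layer 4 cells fire. Direct responses show that uncaging works, but it takes much more glutamate to trigger a spike. I'd check these in order:

1. Test for weak excitation first. Record cell-attached from four or five layer 4 cells in your mapping solution, flashing an 8 × 8 grid at 50 µm spacing over each. You want one or two spikes from a few sites within about 100 µm of the soma. If they stay silent, start at 20 to 30 mW measured at the specimen, then raise the power or lengthen the flash to 2 or 3 ms. Back off if flashes in other layers make them fire. Use fresh MNI-glutamate at 0.2 to 0.4 mM, and check the UV focus.

2. If they fire well, suspect severed axons. Coronal slices tilt away from the radial axis toward the back of the brain, so use the more anterior V1 slices or adjust the blocking angle. Choose cells 50 to 100 µm deep whose apical dendrites run parallel to the surface, and try 350 to 400 µm slices.

3. Your solution may be suppressing firing. The 4 mM calcium and 4 mM magnesium often used for mapping raise spike threshold. If you use these, try 2 mM of each, keeping NMDA receptors blocked and watching for polysynaptic bursts.

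4. You may be missing small events. Unitary EPSCs can be just 5 to 20 pA, so average three or four maps and compare charge 7 to 50 ms after the flash with an equal baseline window.

If maps stay sparse, stimulate layer 4 electrically beneath the cell. A weak response points to the slices, in which case try NMDG recovery. Barrel cortex makes a good positive control because its layer 4 input is strong.

Also overlay your existing nine maps, aligned on the soma. On a large grid, 5% of sites could still hide a layer 4 patch.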